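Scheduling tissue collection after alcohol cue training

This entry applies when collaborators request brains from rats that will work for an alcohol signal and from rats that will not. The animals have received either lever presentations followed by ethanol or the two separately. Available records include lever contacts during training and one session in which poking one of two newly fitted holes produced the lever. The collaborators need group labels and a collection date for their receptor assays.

Labels assigned now could misclassify rats, because ethanol cues may reinforce poking only in some later sessions.

1. Complete about four daily unrewarded tests before collection. Brief habituation cannot guarantee an early effect, and masking by exploration is unproven.
2. Calculate active minus inactive pokes, paired minus unpaired, to isolate the effect of pairing. Analyze sessions together with planned, corrected comparisons.
3. Compare lever-engaging rats (sign-trackers) with other paired rats, since they alone may respond.
4. Check your own time course before labeling. The delay comes from one laboratory, while food cues elsewhere commonly work in one session.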